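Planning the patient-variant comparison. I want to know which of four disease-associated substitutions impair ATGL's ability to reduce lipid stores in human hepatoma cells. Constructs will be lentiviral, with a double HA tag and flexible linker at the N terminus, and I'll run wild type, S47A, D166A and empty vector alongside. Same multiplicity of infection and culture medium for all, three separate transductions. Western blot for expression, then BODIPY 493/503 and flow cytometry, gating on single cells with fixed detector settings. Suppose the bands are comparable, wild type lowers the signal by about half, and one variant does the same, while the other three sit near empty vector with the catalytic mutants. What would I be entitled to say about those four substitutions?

Think of what your newly made ATGL has to do: fold, reach a droplet, meet ABHD5 and hydrolyse triglyceride over days. The tag could hinder any of those steps, but tagged wild type halves the signal while the catalytic mutants do not, so it leaves useful activity intact. It would have to harm three variants selectively to mislead you, which is unlikely with a flexible linker.

The cell then spends minutes being detached, stained and queued. Lipolysis can continue, but a short, matched wait should barely alter stores established over days. Overexpression matters somewhat more, because abundant enzyme could hide a partial defect, though it would hardly make a working variant look dead.

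You can say that three substitutions severely impair ATGL's ability to reduce neutral lipid stores in these cells, to about the level of the catalytic mutants, and that lower protein abundance does not explain this. You cannot yet say whether they disrupt catalysis, droplet targeting or activation. The fourth shows no detectable impairment at this expression level, which does not establish that it is harmless in patients. Testing it at lower expression would be the best way to look for a subtler defect.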